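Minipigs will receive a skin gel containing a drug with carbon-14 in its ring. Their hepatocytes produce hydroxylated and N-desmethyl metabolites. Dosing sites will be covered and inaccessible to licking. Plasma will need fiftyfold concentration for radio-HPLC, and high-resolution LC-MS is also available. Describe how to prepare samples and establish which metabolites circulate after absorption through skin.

Model answer: Swallowed gel is the obvious concern, but the covers exclude it.

Heavy concentration takes time, and compounds free to react drift towards their later forms meanwhile. A purified protein can likewise shift from single molecules to pairs merely by standing in a refrigerator.

Here the hydroxylated metabolite, if it is N-hydroxymethyl, could release formaldehyde and be scored as N-desmethyl drug. It would drop off the list with no radioactivity lost. This probably occurs in long preparations of human plasma for accelerator mass spectrometry, and should be suspected here.

Divide each sample before pooling. Concentrate one part for radio-HPLC, and freeze the other untouched. Before settling the list, thaw that reserve, precipitate once in the cold, and run LC-MS promptly without evaporation, alongside the concentrate. Seek parent plus 15.995 Da and minus 14.016 Da, checking retention and fragmentation. Include confirmed metabolites seen only in the reserve as circulating but unquantified.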